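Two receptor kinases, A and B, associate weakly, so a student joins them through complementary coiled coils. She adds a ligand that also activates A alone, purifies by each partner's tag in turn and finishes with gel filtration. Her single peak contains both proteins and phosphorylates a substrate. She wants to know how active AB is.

**Can she assign the rate to AB?**

She cannot yet. Ligand-driven AA can survive these steps, coelute and make up roughly half the dimers.

**What should she measure?**

She needs the A:B molar ratio, R, and AA's turnover under matching conditions. Assuming only these two independent species, the AB fraction is f = 2/(R + 1), and k_AB = [k_obs − (1 − f) × k_AA]/f.

**How could a mutation help?**

It could disrupt AA selectively. In EGFR/HER2, replacing EGFR's dimerization arm does so while preserving HER2 binding and phosphorylation. She must recheck the mutant preparation's composition.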